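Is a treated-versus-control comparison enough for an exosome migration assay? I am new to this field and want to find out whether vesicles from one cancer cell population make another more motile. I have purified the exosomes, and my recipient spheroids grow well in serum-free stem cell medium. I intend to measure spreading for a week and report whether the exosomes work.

**Best answer:** A quick verdict of "no effect" could label active exosomes as useless. Your controls secrete exosomes continuously, and stem cell medium contains potent growth factors even without serum. Extra stimulation may simply not register.

Plan a rescue experiment now. Titrate the exosome biogenesis inhibitor GW4869, starting around 10–20 µM, until secretion per cell drops with viability intact for the full week. Without such a dose, the design is uninformative.

Keep half your spheroids in inhibitor and half in matched DMSO. Within each half, give either plain liposomes or exosomes from untreated donors, using 10 µg/mL of exosomal protein at plating and every second day. Express migrated area relative to day zero.

The two liposome groups tell you whether suppression slows migration. The two inhibitor groups tell you whether donor exosomes restore it, which is your primary test. Rescue alone shows activity only under reduced secretion.

The evidence for this approach is narrow, and masking may not occur in your cells. Check across independent repeats whether exosomes help more with inhibitor than without.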